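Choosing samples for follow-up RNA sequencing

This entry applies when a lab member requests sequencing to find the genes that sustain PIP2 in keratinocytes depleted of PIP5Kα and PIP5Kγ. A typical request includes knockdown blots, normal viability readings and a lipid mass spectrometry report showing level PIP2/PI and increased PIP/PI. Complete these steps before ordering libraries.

1. Compare PI, divided only by its internal standard, across identically seeded cultures, alongside cell counts. Double knockdown may lower PI, concealing PIP2 loss and inflating PIP/PI. How often this happens is unknown.

2. Trust the ratios only if PI's confidence interval excludes a consequential shift, because the sequencing assumes PIP2 was sustained.

3. Otherwise, normalize to independently measured input. If that is too noisy, record PIP2 as undetermined, since scatter cannot establish maintenance.

4. Postpone sequencing in unresolved cases and titrate a PIP5K inhibitor for 30 minutes, which limits adaptation. Recheck PI.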